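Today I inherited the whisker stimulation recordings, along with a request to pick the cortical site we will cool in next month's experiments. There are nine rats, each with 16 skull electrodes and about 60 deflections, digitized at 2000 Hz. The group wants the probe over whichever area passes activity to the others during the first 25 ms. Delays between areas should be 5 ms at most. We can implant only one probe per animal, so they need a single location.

The probe position depends on ranking directed outflow as it changes, so I need a time-varying autoregressive model, which the General Linear Kalman Filter provides. My biggest decision is how to combine trials. One joint fit is tempting, but at 2000 Hz with customary constants near 0.02 it adapts fast enough to chase noise. Spurious links could bury the true driver while the model fits beautifully, and we would cool the wrong place. I will fit each trial alone and average the connectivity afterward.

First comes the order. Covering 5 ms at 2000 Hz takes ten lags, and I will go slightly higher if the information criteria disagree. Both adaptation constants, for noise covariance updating and coefficient drift, will start at 0.02.

Next I run the filter through each epoch and convert its lag coefficients A_r(t) into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), with Fs = 2000. Squared partial directed coherence from j to k is |A_kj|² / Σ_m |A_km|². I average that over trials and our frequency band, then sum each electrode's influence on the others. Sixty trials should be ample, since averaging tends to add little beyond roughly twenty.

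Then I check the network itself. The barrel cortex opposite the stimulated whiskers ought to lead. At its peak I will subtract the runner-up's outflow from its own and bootstrap that difference across rats, looking for a 95% interval above zero. Its expected targets should receive more than control electrodes equally far away. I will also compare the peak time with known response latencies, remembering that separate fits peak somewhat late.

These settings rest on limited evidence, so I will repeat everything with orders of 8 and 12 and constants of 0.03 and 0.05. I will recommend a site only if it stays on top.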